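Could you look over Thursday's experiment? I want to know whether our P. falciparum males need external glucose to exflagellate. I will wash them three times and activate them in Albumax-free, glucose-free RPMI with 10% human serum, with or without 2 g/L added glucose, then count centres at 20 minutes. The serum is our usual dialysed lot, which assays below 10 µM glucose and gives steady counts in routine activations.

Using 10% serum normally spoils this comparison, because untreated serum at that strength supplies about 500 µM glucose, enough for full exflagellation. Your dialysed lot contributes less than 1 µM, far below the half-maximal requirement of roughly 100 µM, and you already know that it supports reliable activation. You therefore have no reason to reduce it.

Go ahead with 10% in both arms. Keep the washes brief, equally timed and at 37°C, activate each sample in its matching medium, and compare counts within each culture as planned.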